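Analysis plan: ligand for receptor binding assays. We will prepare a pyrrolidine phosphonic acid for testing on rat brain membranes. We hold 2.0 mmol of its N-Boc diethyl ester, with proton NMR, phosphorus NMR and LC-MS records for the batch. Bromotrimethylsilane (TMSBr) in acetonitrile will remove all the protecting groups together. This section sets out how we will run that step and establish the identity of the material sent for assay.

We will include both 3-mercaptopropyl silica and triethylamine in the reaction. Ester cleavage releases two equivalents of ethyl bromide, which can alkylate the unmasked amine at room temperature. Omitting base is unreliable because the mixture may contain too little acid to keep the nitrogen protonated. The thiol presumably captures ethyl bromide with the base's help. Evidence covers only piperidines, so we will try these starting amounts on 0.20 mmol first.

Under nitrogen, we will slurry the substrate in dry acetonitrile with four equivalents each of triethylamine and supported thiol. Silica mass is substrate mmol times equivalents divided by loading, giving 0.67 g at 1.2 mmol/g. We will add eight equivalents of TMSBr at 0 °C and stir at room temperature until LC-MS shows complete deprotection. After filtering and evaporating, we will hydrolyze in aqueous methanol for an hour, add aqueous methanol washes of the silica, and desalt.

Any species 28 mass units above the target will be assigned after desalting. Methylene signals near 3.2 ppm suggest N-ethylation, whereas those near 3.9 ppm suggest monoester.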